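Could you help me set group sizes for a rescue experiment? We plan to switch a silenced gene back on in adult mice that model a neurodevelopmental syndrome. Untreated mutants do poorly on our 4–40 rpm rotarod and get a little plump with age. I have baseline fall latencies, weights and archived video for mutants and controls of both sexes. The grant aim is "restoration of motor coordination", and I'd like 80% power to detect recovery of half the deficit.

A quick calculation from those latencies could size the experiment for a coordination deficit your mice do not have. Controls may last longer because they cling and spin with the rod. If the rescue trials were then stopped at the first spin, the deficit you meant to treat could disappear from the data. Find where the gap arises before choosing the outcome.

1. **Return to the archive.** With genotype hidden, note each trial's first complete passive turn, its number of turns and its end time. Tag trials without turns and those reaching the cutoff. If turns are very rare, keep fall latency and go to step 5.

2. **Divide the time.** Walking time lasts until the first turn, or the whole trial without one. Everything afterward, including renewed stepping, is remaining time.

3. **Compare the groups.** Model both portions, their total and the turn count by genotype and sex, with repeated trials. Bootstrap by animal if remaining time is full of zeros. The two mean gaps add up to the overall gap.

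4. **Match the aim to the answer.** If mutants lose walking time, make that primary and keep your aim. If they mainly lose remaining time and turn less, use remaining time and describe the aim as restoring the ability or motivation to hold on. Say walking is intact only if its interval excludes a deficit that matters.

5. **Calculate the numbers.** For 80% power at a two-sided 5% level, you need roughly n = 16s²/d² per group. Here s is the standard deviation of per-mouse means for the chosen outcome, and d is half its genotype gap. For skewed data, check this by simulation from your baseline animals.

6. **Preserve both phases in the rescue.** Run to a fall or 300 seconds, score as above, and add a faster ramp if many mice finish. Assess learning separately across trials.

7. **Measure weight and grip strength.** Heavier mice may cling less well, so a treatment that merely slims them could resemble a motor rescue.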